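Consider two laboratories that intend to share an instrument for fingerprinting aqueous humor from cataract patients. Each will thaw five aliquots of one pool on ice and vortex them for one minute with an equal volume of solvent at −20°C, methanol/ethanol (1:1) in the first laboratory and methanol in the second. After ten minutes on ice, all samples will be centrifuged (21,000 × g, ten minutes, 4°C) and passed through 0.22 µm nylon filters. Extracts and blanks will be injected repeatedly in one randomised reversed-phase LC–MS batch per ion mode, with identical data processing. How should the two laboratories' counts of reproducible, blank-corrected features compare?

I'll start with what actually differs between the tubes. After mixing, one holds about 50% water, 25% methanol and 25% ethanol, and the other about 50% water and 50% methanol. Only a quarter of the liquid has changed, from one small alcohol to a slightly less polar one.

Could that make one solvent extract metabolites poorly, or drag them down with the protein? Aqueous humor is already a solution, with most metabolites at micromolar levels or below and a few at millimolar levels, generally far beneath their solubility in either mixture. Protein is roughly 0.1–0.5 mg/mL, against about 70 mg/mL in plasma, so a 100 µL aliquot could yield only some tens of micrograms of pellet. That offers little capacity for trapping metabolites. One volume of alcohol won't remove all the protein, but an injection of a few microlitres would carry only around a microgram at most. To change the count substantially, a large share of features would have to cross the detection or repeatability threshold, whereas I expect only weak or strongly protein-bound ones to do so.

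I also wonder about the nylon, which can adsorb some acidic or hydrophobic compounds and shed contaminants. Ethanol might slightly reduce those losses and slightly increase leaching. However, both laboratories use the same filters, and blanks taken through each procedure should remove most leachates from the count. The shared randomised batch and identical processing leave little room for an instrumental difference.

I therefore expect similar counts of reproducible, blank-corrected features in each ion mode, as a rough estimate within 10–20% of each other, with most features shared. Methanol/ethanol may recover a few more lipophilic features, but I wouldn't expect a large advantage for either laboratory.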